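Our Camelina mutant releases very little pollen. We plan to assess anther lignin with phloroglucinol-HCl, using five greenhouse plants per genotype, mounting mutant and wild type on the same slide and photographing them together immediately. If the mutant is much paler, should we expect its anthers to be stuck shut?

Best answer: Fading is the usual worry, but immediate, paired photographs take care of that.

I'd ask instead whether your single probe sees every version of its target, because any version it misses gets counted as lost. On immunoblots, a tag antibody can show a receptor's immature form yet, for unknown reasons, overlook the abundant mature one.

Your probe mostly sees lignin's coniferaldehyde residues, so pallor may overstate the deficit and send you after a nonexistent mechanical fault. Arabidopsis anthers can lose nearly all staining, keep lignin autofluorescence and open normally, with pollen abortion explaining the poor release. The evidence is thin, so treat this as a suspicion in Camelina.

Pallor alone won't support even "probably stuck", nor will complementing both traits. Section late buds and fresh flowers to see when they open, and compare autofluorescence at 405 nm excitation. Use Alexander stain on whole anthers, since shed samples can't separate trapped from missing pollen. Purple grains in overdue, closed anthers indicate failed dehiscence, while green husks in normally opening ones indicate abortion.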